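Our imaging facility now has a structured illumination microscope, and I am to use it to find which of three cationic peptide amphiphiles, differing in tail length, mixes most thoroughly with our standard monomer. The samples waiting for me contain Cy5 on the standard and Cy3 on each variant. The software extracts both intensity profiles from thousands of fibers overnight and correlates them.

The customary move is to sort the variants by mean correlation, trusting a common labeling scheme to cancel dye effects, but that trust is unearned. Switching Cy3 and Cy5 can shift the mean and reshape the distribution, even at 5 mol% and far from the β-sheet. The dyes are present during assembly, so sharper optics and larger counts cannot undo their influence.

I can't predict the effect for these tails. I'll make a second set with Cy3 on the standard and Cy5 on the variants, then compare per-fiber histograms. A new order, or a shift comparable to the differences among variants, disqualifies the microscope ranking.

Either way, I need unlabeled, fully assembled samples. With circular dichroism near 220 nm, I'll compare blends at fixed total concentration against xθA + (1 − x)θB, the pure signals weighted by mole fraction. Discrepancies larger than replicate error favor mixing. After 100-fold dilution into D2O, provided fibers persist, mass spectrometry will show whether each variant's exchange kinetics converge with the standard's. Agreement between those sets my ranking, and images that withstand the switch and match it can back it up.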